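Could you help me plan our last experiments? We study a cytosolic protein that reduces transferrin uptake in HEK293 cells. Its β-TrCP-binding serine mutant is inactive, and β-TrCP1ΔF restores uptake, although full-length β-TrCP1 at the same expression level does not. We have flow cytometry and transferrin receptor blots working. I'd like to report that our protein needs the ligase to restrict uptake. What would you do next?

Put your effort into a β-TrCP1/β-TrCP2 double knockout. So far you have shown motif dependence, because your two interventions obstruct one site and could each displace another binder. Matching expression doesn't ensure that the receptor forms occupy that site equally.

1. Verify loss of both paralogs, and confirm that a known substrate is no longer degraded.
2. Test wild type, serine mutant and empty vector in parental, knockout and receptor-restored cells.
3. Express uptake relative to vector within each background. Analyze surface and total transferrin receptor separately.
4. Claim ligase dependence if knockout makes wild type behave like the mutant and restoring β-TrCP reverses that. If wild type keeps an advantage, you have support for a ligase-independent contribution from the motif.

If you try siRNA first and the effect remains, report only that it persists after knockdown. HIV-1 Vpu's activity against tetherin can withstand siRNA yet lose nearly all its motif-dependent component on knockout. That case remains disputed and may not generalize, so check your own line.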